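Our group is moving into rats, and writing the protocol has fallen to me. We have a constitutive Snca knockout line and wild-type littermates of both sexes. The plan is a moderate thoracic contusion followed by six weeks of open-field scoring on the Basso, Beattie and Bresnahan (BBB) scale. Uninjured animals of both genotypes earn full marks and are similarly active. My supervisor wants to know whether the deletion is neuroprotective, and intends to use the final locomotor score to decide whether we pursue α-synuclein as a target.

That decision rule could discard a useful target. In mice, contused Snca knockouts can score about two Basso Mouse Scale points below controls despite better axon sparing and normal activity. The likely reason is that injury increases reliance on descending dopamine and exposes a previously compensated weakness. Healthy baselines and shams would miss it. The mouse evidence is slim, and I cannot assume rats behave alike, so I should test for it by stimulating the receptors directly instead of excluding dopaminergic drugs.

First I will pilot the D1/D5 agonist SKF-81297. The mouse dose is 1 mg/kg intraperitoneally, and 0.1 to 2 mg/kg is my starting range for rats.

Drug-free scores, taken before surgery, on days 1 and 3, and weekly from day 7, will make up the recovery curve.

The essential addition comes on days 7 and 14. I will score both genotypes, inject agonist or randomly assigned vehicle, and have the same blinded observers score again 15 minutes later. They will also record whether each rat takes weight-supported plantar steps, since the mouse cutoff of 4 does not carry over to BBB. Ten minutes of movement timing with and without drug will check for general stimulation.

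Each rat's response is its score after injection minus its score before. I will test the genotype-by-treatment interaction on those responses, and try to include wild types with equally low scores so that both groups have room to improve.

If only knockouts improve, temporarily and without becoming more active, their stepping circuits probably survive but lack drive, although dopamine deficiency would remain unproven. Matching gains would point to nonspecific facilitation. A flat response could mean structural loss, a poor dose or another transmitter deficit.

I will judge protection separately, counting axons and neurons by sex and widening the mouse span of about 600 µm from the epicentre to suit the larger lesion. Therapeutic value needs its own test, using temporary suppression after injury.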